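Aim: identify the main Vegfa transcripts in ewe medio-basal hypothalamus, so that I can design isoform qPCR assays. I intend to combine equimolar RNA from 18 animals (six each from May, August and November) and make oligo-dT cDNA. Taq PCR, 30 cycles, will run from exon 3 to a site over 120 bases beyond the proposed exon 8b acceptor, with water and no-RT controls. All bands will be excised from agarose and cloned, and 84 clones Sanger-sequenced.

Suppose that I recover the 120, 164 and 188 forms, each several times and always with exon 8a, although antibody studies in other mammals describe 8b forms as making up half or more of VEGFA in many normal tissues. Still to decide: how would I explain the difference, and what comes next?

My first question is whether this design could have seen exon 8b. The reverse primer lies beyond the proposed acceptor, so both splice forms should carry its site. An 8b product would be about 66 bases shorter than its 8a partner, which would, if anything, favour amplification and cloning. Since all bands are excised, I see no good reason for it to be selectively lost.

Could pooling and limited sequencing hide it? If clones sample the products roughly in proportion, zero in 84 puts the 95% upper limit near 3.5% of the pool. With similar total Vegfa expression across seasons, that corresponds to about 10% in a single season. Even if 8b made up half the transcripts in just one season, I would expect around 14 clones. Cloning bands separately makes these limits approximate, and a rare form could escape, but an abundant one is very unlikely to.

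Then I ask what the antibodies establish. They detect an epitope, which doesn't demonstrate a splice junction. Cross-reaction with other proteins could produce the signal, and stop-codon readthrough of an 8a transcript has been proposed to yield the same C-terminal sequence. A species or tissue difference is possible, but I don't need one to explain the discrepancy, and my sequences are the more direct evidence about RNA.

I would conclude that the main transcripts here are 120, 164 and 188 with exon 8a, and that 8b is absent or minor. Next I would design qPCR assays across the exon 5–8a junction for 120, 5–7 for 164 and 6–7 for 188, plus a total Vegfa assay. I would check efficiency and cross-amplification on my clones, then measure the 18 animals individually. Only if rare 8b mattered would I deep-sequence seasonal amplicons, since 8b junction primers can misprime on 8a templates.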